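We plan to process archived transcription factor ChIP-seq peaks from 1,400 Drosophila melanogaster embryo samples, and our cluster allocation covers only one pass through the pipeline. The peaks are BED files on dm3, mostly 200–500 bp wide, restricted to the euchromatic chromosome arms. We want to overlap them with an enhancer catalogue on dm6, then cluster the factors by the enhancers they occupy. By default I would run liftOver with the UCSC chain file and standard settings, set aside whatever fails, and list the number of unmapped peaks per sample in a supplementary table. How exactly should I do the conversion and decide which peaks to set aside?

Your clustering will see only whether a converted interval intersects an enhancer. An apparent absence of binding could therefore also be a peak that was dropped or misplaced, and the question is whether either would happen often enough to distort the factor profiles.

The major changes between dm3 and dm6 concern heterochromatin and previously unplaced sequence. The euchromatic arms are largely the same sequence, with coordinate shifts that the chain file handles. A peak of 200–500 bp will seldom straddle an altered region, so losses should be very small. Factors that favour heterochromatin might otherwise lose peaks disproportionately, but your restriction to the arms has already removed that concern. Moreover, a change at a given locus affects all samples bound there in much the same way, and your supplementary table will expose any sample with unusual losses.

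A converted interval could also be stretched across inserted sequence and acquire a false overlap. That requires an assembly change inside a short peak, which is too rare here to drive a clustering of 1,400 samples. For the same reason, reciprocal mapping or lifting summits separately would gain you very little. Relaxing the match threshold would merely recover a few of the least trustworthy peaks.

File conventions can also produce empty overlaps. UCSC output uses names such as chr2L, whereas FlyBase uses 2L, so the catalogue needs the same naming before your single pass. If your files are narrowPeak, use -bedPlus=6 so that the extra columns are carried along, bearing in mind that they are not converted.

The risk of conversion materially biasing your clusters is low, so go ahead with your default. For each sample, run liftOver in.bed dm3ToDm6.over.chain.gz out.bed unmapped.bed, keeping the standard minimum match of 0.95 and leaving multiple mappings off. Set aside exactly the peaks in the unmapped file and report their number per sample, excluding the comment lines from the count.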